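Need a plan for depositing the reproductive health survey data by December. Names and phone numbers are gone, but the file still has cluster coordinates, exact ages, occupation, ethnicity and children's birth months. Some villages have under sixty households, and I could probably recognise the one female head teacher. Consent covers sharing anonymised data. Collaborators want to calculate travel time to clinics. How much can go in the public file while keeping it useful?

I'd release a coarsened public file and put the detail under controlled access. As it stands, it isn't anonymous enough for your consent.

Calculate travel times yourself from the true coordinates, then publish broad bands. Drop coordinates and village names, randomise cluster IDs, and keep only large regions, weights and masked strata. Even displaced coordinates could expose villages this small.

Use five-year age groups, broad occupations and grouped parity, merge or drop ethnicity, and withhold birth months. Check combinations with sdcMicro, merging or suppressing until at least five women share each, then try finding your head teacher. If cluster IDs give her away, restrict those too.

Ask your ethics committee now whether consent covers controlled access. If it doesn't, collaborators can send code for you to run.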